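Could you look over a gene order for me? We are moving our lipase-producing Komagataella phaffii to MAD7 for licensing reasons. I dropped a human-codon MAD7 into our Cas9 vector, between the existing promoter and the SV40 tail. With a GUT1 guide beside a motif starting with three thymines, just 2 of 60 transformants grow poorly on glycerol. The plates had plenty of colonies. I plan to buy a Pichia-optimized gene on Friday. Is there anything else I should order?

Order primers to replace that SV40 tail first. This nuclear localization signal suits Cas9, but with MAD7 it can cost you tenfold or more compared with the signal from the yeast's own Set7 protein. Hold off on the Pichia-optimized gene, since host recoding can leave you with few colonies and no edits.

Build a reading frame with a start codon, your present MAD7, one C-terminal Set7 signal and a stop codon. Keep the promoter and guide unchanged. If you can borrow other human-codon versions, make each with both signals, because coding sequence can shift efficiency severalfold and even alter which signal wins.

Transform the set alongside your current plasmid, note the colony yields, and test 40–70 random clones apiece on glycerol. The support for Set7 is narrow, so this comparison is your check. Don't count on a stronger promoter or extra signal copies to help.

Then try the best plasmid at your real targets with at least two guides each, and sequence for frameshifts. Those loci may be much harder than GUT1.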